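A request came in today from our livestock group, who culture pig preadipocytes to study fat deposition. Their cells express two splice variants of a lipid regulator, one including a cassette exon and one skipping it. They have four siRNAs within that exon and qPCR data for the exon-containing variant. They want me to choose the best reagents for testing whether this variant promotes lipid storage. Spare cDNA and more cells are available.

I could rank these by target depletion in ten minutes, but I would not know what else each treatment had done to the gene. Although the skipped variant lacks the binding sites, such siblings often go up with one siRNA and down with another. These shifts are reproducible and generally smaller than the target's drop. Support for this comes from a narrow set of genes and cells, so I need a pilot to learn what happens in pig cells.

The essential job is to assay both variants, plus a common exon, under each siRNA. The spare cDNA will give me a first look.

After that I will set up three independent transfections, keeping the four siRNAs apart. Each round gets a non-targeting control, a separately transfected control for noise, and a pool that hits both variants. I will add siRNAs across the skipping junction if usable ones can be designed.

I will convert Ct values with 2^(−ΔΔCt), calling the target T and the skipped variant S, and tabulate both with T/S. Suppose two reagents each left T at 0.2. With S at 1.4 the ratio shift would be 0.14, whereas with S at 0.5 it would be 0.4. My ten-minute ranking would have called them identical.

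A sibling change counts as real if it repeats and is larger than the scatter among controls. For a cross-check, the common exon should approximate fT + (1 − f)S, with f being the target's starting share.

I will keep reagents that lower the target against both control and sibling, even if S moves. Any that lower both about equally get labelled as whole-gene knockdowns, which can miss a variant's own role.

Finally, the group should plot lipid storage against all three quantities. An effect that survives opposite movements in S, and differs from knocking down the skipped variant, points to the target. Otherwise, sibling and off-target explanations stay open.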